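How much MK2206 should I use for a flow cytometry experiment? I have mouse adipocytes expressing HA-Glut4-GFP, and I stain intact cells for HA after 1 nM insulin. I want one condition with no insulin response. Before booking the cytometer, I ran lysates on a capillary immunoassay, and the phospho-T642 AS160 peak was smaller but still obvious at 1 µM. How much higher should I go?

You may already have enough. Translocation can stop completely with plenty of phospho-T642 left, so chasing that peak invites off-target effects. Reports vary between labs, so let your cytometer decide.

Run vehicle and half-log steps from 0.01 to 10 µM, each with and without insulin. Divide each insulin-induced rise in background-corrected HA/GFP by the rise with vehicle. Pick the lowest concentration that meets a cutoff fixed beforehand, say 5–10%. Finally, test cells carrying MK2206-resistant Akt2-W80A there. If they respond normally, your block comes from inhibiting Akt.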